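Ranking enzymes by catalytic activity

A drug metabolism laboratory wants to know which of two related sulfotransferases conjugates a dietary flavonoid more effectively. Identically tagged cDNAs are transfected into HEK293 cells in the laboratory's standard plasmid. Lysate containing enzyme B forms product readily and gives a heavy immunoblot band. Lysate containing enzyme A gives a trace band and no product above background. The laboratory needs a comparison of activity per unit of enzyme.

The customary approach divides activity by band intensity and trusts the common plasmid to make the comparison fair. Yet that plasmid may selectively limit A, leaving too little enzyme to assay. No division can recover an activity hidden in background.

Resolve expression first. Place both cDNAs, with their existing tags and Kozak sequences, in a second vector whose 5′ untranslated region differs. Test all four combinations in parallel from at least two DNA preparations, checking blot linearity by dilution. Compute the loading-corrected A/B ratio for each vector. A reproducible shift shows vector dependence, and the gap can close entirely, although how commonly it does so is unknown.

Next, choose constructs that yield matching measured protein levels, even if each enzyme needs a different vector. Assay those lysates, subtract the activity of control cells, and verify specificity with a catalytically dead mutant that expresses normally.

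Equal abundance need not bring equal activity. Enzyme A may still be the poorer catalyst, but the ranking will then rest on a usable measurement.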